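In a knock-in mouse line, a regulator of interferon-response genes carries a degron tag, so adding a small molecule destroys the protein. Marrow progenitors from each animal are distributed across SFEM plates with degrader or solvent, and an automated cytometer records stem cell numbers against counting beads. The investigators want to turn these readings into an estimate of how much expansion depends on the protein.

Run the depletion in polyvinyl alcohol (PVA) medium as well as SFEM, splitting every animal's cells across all four conditions. The reason follows from what produces a count:

N = donor yield × medium effect × R,

where R is the fraction of expansion retained after depletion and equals one for solvent. Dividing degrader by solvent counts cancels the first two terms. However, R itself can depend on the medium. Albumin-containing SFEM fosters differentiated cells and inflammatory cytokines, which may bypass the missing protein. R could then stay near one however much degrader is added. PVA keeps that background low, giving the contrast

D = log(R in PVA) − log(R in SFEM).

1. To supply the low-background condition, combine F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Use fibronectin, 5% oxygen and 100,000 Lin−cKit+ cells/ml. Exchange two-thirds, with treatment, every two to three days.
2. To tie R to the target, select the lowest effective dose in PVA and confirm with an independent inhibitor. APEX1 nuclease inhibition checks that both media can register a loss.
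3. To verify the premise, compare lineage-positive cells and released CCL5, IL-1β and IFN-β.
4. Because N is a number, collect absolute Lin−Sca-1+cKit+CD150+CD48− counts at days 3 and 7. Test D against zero across animals. Negative D means depletion costs more in PVA.
5. A bypass predicts selective rescue. Give both PVA arms 160 ng/ml IFN-γ, divide each by its own cytokine-free count, and compare the gains. Include EPCR+CD34− gates, as interferon elevates Sca-1.
6. Albumin binding the degrader could also make D negative. Measure remaining protein alongside interferon-response transcripts in both media. Equal depletion with transcripts sustained only in SFEM favors compensation.

Evidence for the bypass is limited, and the media differ in several ingredients. Report R separately for each, and assess function by transplantation.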